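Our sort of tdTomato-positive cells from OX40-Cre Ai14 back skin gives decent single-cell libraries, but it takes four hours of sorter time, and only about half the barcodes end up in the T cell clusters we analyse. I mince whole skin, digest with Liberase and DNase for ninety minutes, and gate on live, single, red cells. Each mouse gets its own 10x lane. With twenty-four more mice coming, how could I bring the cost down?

The biggest saving is to hashtag and pool mice, after cleaning up the sort. Many of your unwanted cells are probably keratinocytes, because OX40-Cre also recombines extensively in healthy epidermis and hair follicles, so a red gate alone collects them too.

1. Check the other barcodes in your existing data for Krt5, Krt14 and Krt10. Keratinocytes can be truly tdTomato-positive without current OX40 expression, so tightening the red gate is unlikely to help. Low-count droplets suggest damage or ambient RNA, while fibroblasts suggest autofluorescence or doublets.
2. Sort live, single, CD45-positive, tdTomato-positive cells, adding CD3 or CD90.2. Check that these epitopes survive Liberase, and remember that CD90.2 also labels ILCs.
3. Enrich with CD45 magnetic beads first. Most sorter time goes on irrelevant skin cells, so this should shorten it considerably. A 40/80% Percoll gradient is cheaper but tends to lose more cells.
4. Add hashtags during staining and pool four to six mice per lane, making four to six lanes instead of twenty-four. Mix experimental groups within lanes. Recovering 20,000 cells gives roughly 3,000 to 5,000 per mouse before doublet removal, provided your chemistry supports that loading.

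Pilot this on two mice, checking T cell recovery and hashtag separation, and match the hashtag format to your 3′ or 5′ kit. Around 20,000 to 25,000 reads per cell is usually enough for clustering. If collections are too staggered to pool fresh cells, consider fixation with 10x Flex, though you lose standard TCR sequencing and need custom tdTomato probes.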